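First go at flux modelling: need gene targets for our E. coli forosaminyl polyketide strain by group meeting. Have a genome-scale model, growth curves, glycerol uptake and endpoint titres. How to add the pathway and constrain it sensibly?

Use COBRApy and aim for a shortlist, since your data won't fix internal fluxes.

1. Add balanced reactions for the lumped synthase, TDP-forosamine formation, glycosyl transfer and export. Include NADPH, the amino donor, two SAM per sugar and any missing extender supply.
2. Set measured glycerol uptake in mmol/gDW/h, match the medium, and check predicted growth.
3. Estimate product flux by dividing molar titre by the area under the biomass curve, then run parsimonious FBA as your baseline.
4. Release that product constraint and use FSEOF for overexpression targets. Screen knockouts retaining at least half the growth, checking them by flux variability analysis.
5. Present five targets that survive varying uptake by 20%.
6. Also list rmlC, wecDE and vioAB knockouts where present, since FBA can miss their competition for TDP-4-keto-6-deoxy-D-glucose. Test them early if molar output is far below an aglycone-only strain's, even with complete glycosylation.

If production is far below the theoretical maximum, enzyme capacity probably limits it, so list pathway expression too.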